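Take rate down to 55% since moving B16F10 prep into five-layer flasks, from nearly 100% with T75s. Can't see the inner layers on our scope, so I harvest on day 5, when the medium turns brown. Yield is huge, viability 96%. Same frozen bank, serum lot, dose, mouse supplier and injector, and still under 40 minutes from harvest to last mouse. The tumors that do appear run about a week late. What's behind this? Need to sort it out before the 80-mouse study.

Your cells are most likely overgrown at harvest. Brown medium and a huge yield on day 5 point to crowded B16F10 shedding melanin, probably having shifted to a more differentiated, slower-growing state. They can still score 96% viable while being slow to restart growth, which explains both the failures and the late tumors.

I'd work through these in order:

1. Harvest earlier, and stay below 80% confluence at every passage leading up to it. Seed about 5,000 to 8,000 cells per cm², feed the day before harvest and collect at 50 to 70% confluence, usually after two or three days and before the medium darkens. Since you can't see inside, seed a T75 from the same suspension at the same density and medium depth, and let it set the timing.

2. Check medium distribution and gas exchange, which could be adding to the stress. Match your T75 volume per area, about 30 to 40 mL per layer, equalize across the layers, and keep the flask level with its vent clear.

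3. Check the harvest itself, because big flasks invite longer trypsin exposure and poorer washing. Rinse every layer, quench as soon as the companion T75 detaches, wash twice and strain out clumps before counting.

The quickest check is to divide your last yield by the flask area, commonly 875 cm², and compare it with your old T75 yield per cm². A much higher density, especially with a darker pellet, strongly supports overgrowth. Look at the pellet at every spin: you want gray to white, and a culture that turns black should be replaced whatever its viability. Color also varies with medium and subline, so use a sparse T75 as your reference.

Before the big study, thaw a fresh vial and compare T75s with an early-harvested five-layer flask in five mice each, at your usual dose. You should know about ten days after injecting. If both take on time, go ahead. If only the five-layer cells lag, use T175s, which you can inspect. Raising the dose would leave the underlying variability in place.

You may not need multilayer flasks at all. At 2 x 10^5 per mouse, for example, 80 mice with a twofold excess need 32 million cells, roughly four or five subconfluent T175s. Stagger their harvests to keep your 40-minute window.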